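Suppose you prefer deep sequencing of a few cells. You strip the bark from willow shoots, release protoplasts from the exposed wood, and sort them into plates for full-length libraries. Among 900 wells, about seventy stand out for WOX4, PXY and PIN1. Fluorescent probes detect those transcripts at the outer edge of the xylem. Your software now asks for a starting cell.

Those seventy may be where a lineage finishes. Whatever the sequencing depth, most initials left with the bark, and ray parenchyma can express all three genes exactly where your probes glowed. So first microdissect rays, vessels and fibers and sequence them. Match your cells to these references by transcriptome-wide correlation and by shared upregulated genes, requiring agreement. Fix the matches as endpoints, then work backward to separate ray and axial origins. Findings differ between laboratories, and willow may behave differently from poplar, so let your own comparison decide.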